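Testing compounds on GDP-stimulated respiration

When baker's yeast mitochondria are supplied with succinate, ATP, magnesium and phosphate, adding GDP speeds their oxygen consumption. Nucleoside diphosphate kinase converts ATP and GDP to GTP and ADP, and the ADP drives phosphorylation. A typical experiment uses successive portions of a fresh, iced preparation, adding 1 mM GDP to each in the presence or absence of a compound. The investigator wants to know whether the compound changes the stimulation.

A hasty average can credit an inactive compound with almost 60% inhibition. The earliest trace may show about 2.3-fold stimulation, while subsequent portions give about 1.25-fold, a level that can last over five hours. In relative units, the increments above baseline run 5, 1, 1 and so on. Three controls that include the earliest average 7/3, against 1 for treated samples. Counterbalancing compensates for gradual drift, but here the 5 always falls in one group.

Begin instead with an untreated trace, designated in advance for separate reporting. Some 15–30 minutes later, start measuring vehicle increments, subtracting each trace's baseline from its GDP rate. Once two consecutive values agree within the assay's repeatability, interleave compound and vehicle in balanced order and average only these. End with vehicle to show that the plateau persisted.

The cause of the drop is unproven, and the figures rest on one wild-type strain in one laboratory at 1 mM GDP. Elapsed time has not been distinguished from run order, so demonstrate the plateau in each preparation.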